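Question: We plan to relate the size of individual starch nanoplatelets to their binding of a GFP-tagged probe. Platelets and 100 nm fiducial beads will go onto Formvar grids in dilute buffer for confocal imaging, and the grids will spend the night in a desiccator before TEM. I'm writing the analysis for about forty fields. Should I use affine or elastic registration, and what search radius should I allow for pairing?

Best answer: Both transforms assume that neighbors move together, as marks on a stretched sheet do. Your objects, however, are loose in a liquid that is removed between images. Evaporation sends such particles along separate paths and often collects them into clusters, so a marker's displacement says little about that of the particle beside it.

Your beads could thus align convincingly while the platelets have changed places. A wider radius would supply more pairs, many of them false. These would tend to flatten any real relation, and you might report that binding is independent of size.

With GFP-labeled cellulose nanocrystals, drying does spoil the correspondence, and the solution is to immobilize them in about 1% gelatin before the first image. They remain dispersed and bright, and TEM still shows them. For starch this is only a lead, since thin platelets might give too little contrast or be altered by warming.

Try the cellulose recipe before writing the code. Mix particles at 0.002 mg/mL with an equal mass of 2% gelatin, incubate for 15 minutes at 45 °C, and cool. Apply 5 µL, wait 2 minutes, blot and image promptly, then dry without rewetting. Include a gelatin-only blank, and compare platelet dimensions with a separate, negatively stained grid. If the method transfers, local patterns should coincide after a simple alignment, and you can choose your radius from the offsets that remain.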